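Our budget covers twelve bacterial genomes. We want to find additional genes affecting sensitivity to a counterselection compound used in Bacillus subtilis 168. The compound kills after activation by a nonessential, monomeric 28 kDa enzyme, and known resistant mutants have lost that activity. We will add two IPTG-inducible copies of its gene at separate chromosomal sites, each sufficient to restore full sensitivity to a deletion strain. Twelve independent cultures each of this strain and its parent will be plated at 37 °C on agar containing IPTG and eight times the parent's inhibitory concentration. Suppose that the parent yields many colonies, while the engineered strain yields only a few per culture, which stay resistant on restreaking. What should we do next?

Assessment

With only twelve genomes, I would hate to spend them rediscovering the activating enzyme. The engineered strain carries three working copies, the native gene and two additions, and any one confers sensitivity. If each is lost at a frequency of around one in a million, independent loss of all three is around one in a billion billion, far beyond a plated culture. The separate sites argue against a single viable deletion. Gene conversion could spread a defective allele, but it would take a mutation and two further rare events, so it is unlikely to explain colonies in every culture.

The two added copies do share an induction system, and one mutation making the repressor unresponsive to IPTG could silence both. Yet the native gene would remain active under its own promoter. That cell would be about as sensitive as the parent and should die at eight times the inhibitory concentration. It would need a second mutation to survive, which again multiplies two small frequencies.

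Could one altered copy poison the others? That usually happens when defective subunits join a multimer, and this enzyme is a monomer, so the remaining molecules should keep activating the compound. Transient tolerance or local depletion of the compound also fits poorly, since the colonies stay resistant on restreaking.

The fall from many colonies to a few is therefore what I would expect if the common route has been closed and rarer ones remain, perhaps in uptake, efflux or the downstream target. Colonies from one culture may be siblings, but separate cultures provide independent events. Variants common to all twelve will mostly be strain background, while different mutations in the same gene will be strong leads.

I am fairly sure that the selection has worked as intended. Go ahead and sequence one purified resistant colony from each of the twelve engineered cultures, and look for genes or pathways hit repeatedly.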